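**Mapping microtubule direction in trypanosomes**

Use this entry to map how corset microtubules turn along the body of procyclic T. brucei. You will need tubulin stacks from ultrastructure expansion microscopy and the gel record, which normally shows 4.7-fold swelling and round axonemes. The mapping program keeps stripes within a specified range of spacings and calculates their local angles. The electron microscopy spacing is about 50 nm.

Measure the corset's own period before filtering.

1. Fourier-transform about ten flat corset patches and search 190–470 nm across the stripes, because structures expand unequally. Expect about 300 nm, although the gel predicts 235 nm.
2. Inverse-transform the dominant band and the remainder separately. Only the band should show clear stripes, confirming that it carries the microtubules.
3. Centre the filter on your measured mean, since protocols may differ, and cover the spread, typically with 240–380 nm. A tight filter at 235 nm can discard the microtubules and map the angles of noise.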